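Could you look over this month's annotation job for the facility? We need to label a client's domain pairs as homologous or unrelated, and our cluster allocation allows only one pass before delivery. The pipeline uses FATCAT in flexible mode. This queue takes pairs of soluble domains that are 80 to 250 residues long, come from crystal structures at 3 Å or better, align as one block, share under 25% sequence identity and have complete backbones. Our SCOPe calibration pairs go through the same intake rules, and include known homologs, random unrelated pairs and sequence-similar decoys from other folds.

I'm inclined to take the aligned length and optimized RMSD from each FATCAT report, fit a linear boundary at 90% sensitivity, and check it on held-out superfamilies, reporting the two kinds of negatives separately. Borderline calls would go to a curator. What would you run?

The natural worry with flexible FATCAT is that it can introduce twists between fragments, giving unrelated domains a long alignment and a flattering optimized RMSD. A boundary using only those two numbers would then miss how much bending was needed. Your intake rules remove that risk, though. A pair that aligns as one block has no twists, so its RMSD describes a single rigid superposition. A twist penalty would contribute nothing, and switching to rigid mode is unlikely to repay the effort.

Domain size could also distort the boundary, since 70 aligned residues mean more in an 80-residue domain than in one of 250. I would expect some loss of discrimination, but the range is moderate and the calibration pairs face the same limits, so that cost will be included in your measured error rates. Complete backbones and the resolution cutoff make missing or poor coordinates a minor concern.

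The harder limit is that similar structure does not prove common ancestry. Unrelated domains with similar architecture may score well, and remote homologs may score badly, whichever FATCAT mode you use. Reporting the decoys separately stops easy random negatives from hiding weaker performance, while holding out superfamilies tests whether the boundary transfers beyond those it was fitted on. The client's mix may differ from SCOPe, so I am less sure that sensitivity will land at exactly 90% than that the method is sound, but the shared intake makes it a reasonable estimate.

I would run what you propose, unchanged: make the single flexible pass, fit the linear boundary on aligned length and optimized RMSD, check it on the held-out superfamilies, and send borderline pairs to the curator.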